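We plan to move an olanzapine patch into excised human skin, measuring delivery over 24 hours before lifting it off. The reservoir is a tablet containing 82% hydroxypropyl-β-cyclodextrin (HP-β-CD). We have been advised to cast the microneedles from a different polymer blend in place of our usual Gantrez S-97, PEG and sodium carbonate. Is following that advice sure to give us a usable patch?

**Will the change work?** If the blend is citric-acid-crosslinked PVA/PVP, then yes for 24 hours in excised pig skin. There it comes out whole under this kind of tablet and delivers at least as much olanzapine as Gantrez. Human skin goes beyond that evidence, so make the change and confirm it in your tissue.

**What goes wrong otherwise?** Your usual gel leaves its tips in pig skin after a day under olanzapine tablets with roughly 80% HP-β-CD or more. Do not count on a change of species to prevent it. Both gels pass dry strength and insertion tests, and both survive under glucose, so none of those results can choose between them.

**What should we do?**

1. Prepare the replacement in water, using 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid, all by weight. Fill the molds, let the arrays dry, and heat them for three hours at 130 °C. It is normal for them to swell much less than Gantrez.
2. Leave the cyclodextrin in the tablet. Olanzapine is poorly soluble, and substituting glucose gives no measurable delivery.
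3. Mount your human skin over 37 °C buffer. Apply about five arrays with the drug tablet and another five with glucose tablets, and leave them for all 24 hours. Using the real reservoir for the real duration is the essential part of this check.
4. Lift every array at the same angle and speed. Under magnification, count absent tips and pieces lodged in the tissue, and note whether the tablet has dissolved.
5. If tips come off under the drug tablet, try another gel and repeat. If the glucose group also breaks, review the cure, the swelling and your handling as well. Neither outcome identifies a mechanism.

Once the reservoir dissolves and every needle comes back complete, adopt the pair and start optimizing delivery.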